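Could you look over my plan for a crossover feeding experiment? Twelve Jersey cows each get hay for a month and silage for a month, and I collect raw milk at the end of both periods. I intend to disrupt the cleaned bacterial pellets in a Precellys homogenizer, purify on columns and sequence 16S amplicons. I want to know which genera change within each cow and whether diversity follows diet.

Put an enzyme digestion ahead of the homogenizer. Beads alone, however vigorous, tend to give smaller Staphylococcus and Streptococcus shares and lower Shannon diversity, while producing just as much amplicon. Using each cow as her own control will not restore poorly recovered genera.

First, treat the pellets with lysozyme and 100 U mutanolysin at 37 °C. Follow with 10 µL of 12.5 mg/mL proteinase K at 55 °C. Half an hour each is enough. Heat for 10 minutes at 70 °C, then beat and purify as planned.

Choose the Precellys programme before using real samples, because the harshest may not be the most accurate. Take a whole-cell mock containing staphylococci, streptococci, Corynebacterium and Gram-negatives through that workflow with gentle and hard beating. Use the programme that best reproduces its known proportions for both feeding periods.

Not every lab sees the same benefit from enzymes, so split some spare milk into digested and undigested replicates. Keep the digestion unless genus shares and diversity agree within replicate variation.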